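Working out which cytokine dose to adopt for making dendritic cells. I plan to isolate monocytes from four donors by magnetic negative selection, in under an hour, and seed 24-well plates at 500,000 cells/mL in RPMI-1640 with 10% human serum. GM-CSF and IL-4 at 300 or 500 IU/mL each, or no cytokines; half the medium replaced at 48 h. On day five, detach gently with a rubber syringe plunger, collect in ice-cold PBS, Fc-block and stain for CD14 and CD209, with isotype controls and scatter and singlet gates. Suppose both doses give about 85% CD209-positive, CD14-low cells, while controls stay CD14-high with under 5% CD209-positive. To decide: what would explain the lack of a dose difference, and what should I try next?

Let's ask what differs between our wells besides dose. Cytokines change survival and adherence, so scraping damage needn't cancel against the untreated controls, and we have no viability dye. Could dead cells be posing as dendritic cells? They would have to make up much of that 85%, pass the scatter gate, and bind anti-CD209 while sparing both anti-CD14 and the isotype. Nonspecific stickiness doesn't behave that way. Quick isolation, serum, feeding and gentle cold harvesting also give us little reason to expect heavy death, and a cell damaged at harvest would already have acquired its CD209.

Could the percentage hide a difference? It stops rising once all responsive cells cross the gate, so CD209 intensity or yield might still differ. But our doses are only about 1.7-fold apart, and both lie in the usual effective range, so any difference is probably small.

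The likeliest explanation is that both doses are on the plateau for this phenotype. We can adopt 300 IU/mL of each cytokine. Next, we can try 30, 100 and 300 IU/mL to find where the response falls, recording live yield and CD209 intensity, and confirm that the chosen dose supports LPS-induced maturation.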